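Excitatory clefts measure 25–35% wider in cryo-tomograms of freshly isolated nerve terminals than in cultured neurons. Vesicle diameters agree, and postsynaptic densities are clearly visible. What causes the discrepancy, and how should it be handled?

The likeliest cause is widening in terminals that retain only an open postsynaptic patch, possibly through lost adhesion molecules. Those with sealed postsynaptic compartments tend to stay near intact width. Matching vesicles and visible PSDs argue against calibration error and misidentified synapses, but don't establish native spacing.

Widening may depend on the protocol, so classify terminals as sealed, open or uncertain and compare within preparations. If sealed ones are also too wide, check these:

1. Measurement conventions may differ. Membrane centre spacing exceeds the gap by about 5 nm. Remeasure both sets identically, using central, edge-on regions.
2. Calcium-free or chelating buffers weaken cadherin and neurexin binding, and shear can stretch the cleft. Split a preparation, keeping half in 1.2 to 2 mM calcium. Narrowing implicates the buffer.
3. Mature tissue and young cultures may really differ. Isolating terminals from the cultures separates source from procedure.

Compare conditions only within one class and preparation type, since a changed mixture can mimic an effect, and report each without a correction factor. For native widths, favour intact cells, high-pressure frozen tissue or sealed terminals that match them.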